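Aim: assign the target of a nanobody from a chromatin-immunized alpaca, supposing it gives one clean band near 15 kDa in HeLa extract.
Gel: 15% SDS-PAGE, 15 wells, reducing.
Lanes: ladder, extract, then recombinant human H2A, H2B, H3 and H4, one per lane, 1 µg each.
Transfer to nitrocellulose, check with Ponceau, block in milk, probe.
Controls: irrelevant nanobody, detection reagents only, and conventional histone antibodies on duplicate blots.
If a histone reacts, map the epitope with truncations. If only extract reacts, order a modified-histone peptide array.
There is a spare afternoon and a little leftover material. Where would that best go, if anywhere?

The histones start out as partners in chromatin, which is how the alpaca met them, so I want to know where they are together and where they are apart in this experiment. SDS and heat separate them in the sample buffer. On a 15% gel, though, H2A and H2B run very close together, with H3 just above and H4 somewhat below. Small proteins can pass through nitrocellulose, but Ponceau and the conventional antibodies will reveal that loss. Sticking to basic proteins or to the detection reagents is reasonably covered by the two negative controls, and a microgram per lane should be ample.

Then the SDS washes away during transfer and blocking, and the proteins can partly refold. In the extract lane, overlapping H2A and H2B bands occupy the same patch of membrane and might reassemble into some heterodimer. In the recombinant lanes, neither has a partner available. Nanobodies often recognize folded surfaces, and the H2A–H2B dimer presents a prominent one in chromatin. A clean band near 15 kDa therefore need not mean a linear epitope on one polypeptide.

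That matters for the last branch of the plan. A dimer-specific nanobody could react with extract and with none of the four single histones, just as a modification-specific one would. The conventional antibodies would all look fine, and the peptide array would be ordered for an epitope it cannot display. I can't say that reassembly will happen, but nine wells are empty and the proteins are already in hand.

I would put the leftovers into two more lanes on the same gel, one with H2A plus H2B and one with H3 plus H4, at 1 µg of each protein. The second pair separates more and is the longer shot. If a mixture reacts while its components do not, I would provisionally assign the target to that unmodified complex and skip the array. If the mixtures are also blank, the array becomes a reasonable next step, although a variant or a nonhistone protein would remain possible.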